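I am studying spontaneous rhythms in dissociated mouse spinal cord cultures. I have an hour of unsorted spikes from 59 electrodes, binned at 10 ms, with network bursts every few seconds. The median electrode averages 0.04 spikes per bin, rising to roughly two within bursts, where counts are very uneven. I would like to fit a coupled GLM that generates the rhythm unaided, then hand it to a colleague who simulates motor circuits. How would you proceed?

Overdispersed counts carry most of their extra noise where the mean is high. A negative binomial with mean λ and shape r has variance λ + λ²/r. With r = 0.2, that is 1.2 times Poisson at your average rate and eleven times inside bursts. Once excitation has saturated, big counts add little, whereas stretches of zeros can extinguish the activity. The noise appears to act as the off switch, so treat it as part of the model.

1. Set λ = λmax/(1 + exp(−H))^γ, with H equal to bias plus filtered spikes minus adaptation. Fit λmax and γ. An exponential output is unlikely to burst properly.
2. Use a negative-binomial likelihood, fixing r near the count that divides quiet periods from bursts. Five times your median electrode's mean gives 0.2.
3. In place of self-history filters, use adaptation variables updated by c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count. Fit about five timescales and gains, shared across electrodes. These provide the refractory period after a burst.
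4. Let the model run on its own spikes, and compare burst durations, sizes, intervals and electrode activation order with your hour of data. Even a model that cannot burst can predict the next bin well.
5. Above all, hand over the count distribution. Your colleague should draw g from Gamma(shape 0.2, scale 5), independently per electrode and bin, and then sample Poisson(gλ).

Dropping g looks like a harmless simplification, but it cuts empty bins at λ = 2 from about 60% to about 14%. With your parameters unchanged, expect bursts to keep coming and to drag on. Refitting under Poisson fails differently: expect very few bursts, apparently because the new couplings cannot hold the active state.

These expectations rest on limited, qualitative cortical evidence. Simulate both samplers for your spinal cultures, especially if your colleague adds external drive, which is untested.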